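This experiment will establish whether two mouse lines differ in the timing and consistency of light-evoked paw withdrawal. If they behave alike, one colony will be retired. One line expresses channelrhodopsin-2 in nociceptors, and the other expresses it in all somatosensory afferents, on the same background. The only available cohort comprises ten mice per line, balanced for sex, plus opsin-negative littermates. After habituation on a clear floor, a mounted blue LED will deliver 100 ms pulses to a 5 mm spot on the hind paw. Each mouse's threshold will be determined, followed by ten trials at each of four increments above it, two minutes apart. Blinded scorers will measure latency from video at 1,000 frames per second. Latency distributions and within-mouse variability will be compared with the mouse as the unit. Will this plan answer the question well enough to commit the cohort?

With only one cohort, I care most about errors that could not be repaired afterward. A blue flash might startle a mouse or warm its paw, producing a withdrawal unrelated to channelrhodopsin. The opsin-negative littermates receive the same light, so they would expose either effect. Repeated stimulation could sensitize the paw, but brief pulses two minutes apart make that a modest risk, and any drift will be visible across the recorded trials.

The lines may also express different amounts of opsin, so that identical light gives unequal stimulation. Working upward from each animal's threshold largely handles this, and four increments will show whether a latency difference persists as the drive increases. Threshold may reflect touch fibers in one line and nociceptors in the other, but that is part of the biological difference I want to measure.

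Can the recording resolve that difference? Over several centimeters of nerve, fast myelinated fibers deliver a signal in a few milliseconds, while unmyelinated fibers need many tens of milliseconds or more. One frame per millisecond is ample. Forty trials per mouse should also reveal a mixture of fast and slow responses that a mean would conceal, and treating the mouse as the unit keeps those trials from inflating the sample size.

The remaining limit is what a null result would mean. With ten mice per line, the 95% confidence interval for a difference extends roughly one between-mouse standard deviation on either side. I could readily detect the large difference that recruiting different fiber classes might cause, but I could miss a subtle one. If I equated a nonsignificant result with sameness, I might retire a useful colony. Even a precise match would hold only for the stimulus I gave, and all forty trials use the same abrupt flash. Would the lines still agree if the light rose gradually? I cannot work that out from conduction speeds. It has been found experimentally in such mice that pulses can make them look fairly similar, while under a slow ramp nociceptor-targeted animals withdraw at a consistent time and pan-sensory animals vary from prompt to very late. The evidence is limited and the cause unsettled, but timing and consistency are exactly what I am judging.

I would therefore not commit the cohort to pulses alone. Each mouse will also get at least seven linear 15 s ramps, counterbalanced with the pulses and two minutes apart, with the light ending at withdrawal. A few preliminary trials will set one ramp for everyone, such that the faster line responds in 1 to 2 s. The opsin-negative littermates will receive the full ramp to expose heating. I will compare each mouse's median latency and coefficient of variation, and retire a colony only if the intervals exclude a meaningful difference under both waveforms.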